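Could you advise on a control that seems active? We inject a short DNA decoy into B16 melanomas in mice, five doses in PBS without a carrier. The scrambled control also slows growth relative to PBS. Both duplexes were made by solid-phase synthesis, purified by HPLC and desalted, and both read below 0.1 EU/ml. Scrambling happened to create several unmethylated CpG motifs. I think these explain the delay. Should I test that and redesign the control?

Yes, go ahead. CpG sensing is a reasonable first explanation here.

I would hesitate if you were injecting plasmid grown in bacteria. Even an endotoxin-free kit can apparently carry over bacterial immunostimulants that a Limulus test misses, so an active empty plasmid calls for Triton X-114 extraction before anyone blames its sequence. Your DNA was chemically synthesized, however. There was no bacterial lysate for anything to carry over from, so that extraction would serve no purpose.

1. Order the existing control alongside a version with each CpG reversed to GpC. Keep length, backbone chemistry and purification the same.
2. Randomize mice with similar tumor sizes to either duplex or PBS, matching DNA dose, injection volume and schedule.
3. Compare the growth curves. If the delay disappears with the motifs, your explanation is supported. If it remains, consider backbone effects or other DNA sensing.

Check the decoy for CpG motifs too. Your final control should match its CpG content, so that unequal immune stimulation does not distort the comparison.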